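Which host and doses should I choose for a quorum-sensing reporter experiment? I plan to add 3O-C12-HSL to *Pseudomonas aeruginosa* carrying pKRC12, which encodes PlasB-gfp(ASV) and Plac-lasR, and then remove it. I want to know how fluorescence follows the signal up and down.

Fluorescence from this plasmid can depend on the host's own receptor and outlast the signal by hours. Both happen in PUPa3, where Plac-lasR gives no detectable LasR activity. Darkness therefore needn't mean that signal is absent, nor brightness that it remains.

Labs report different outcomes, so verify complementation before trusting any lasR deletion. Test log-spaced doses from about 1 nM to 10 µM or higher, confirming that the response levels off. Then wash out low and high doses and time the return to baseline. Begin with a ΔlasI host whose chromosomal lasR is intact.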